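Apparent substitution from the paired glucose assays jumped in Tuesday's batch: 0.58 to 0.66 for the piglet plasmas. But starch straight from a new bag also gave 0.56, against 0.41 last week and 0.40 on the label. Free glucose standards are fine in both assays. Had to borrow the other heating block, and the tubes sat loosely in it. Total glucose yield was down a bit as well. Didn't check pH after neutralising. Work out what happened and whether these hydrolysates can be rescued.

My best bet is incomplete hydrolysis, because loose tubes heat poorly. Leftover oligosaccharides escape the enzymatic assay but still contribute to the total, so apparent substitution rises while total yield dips. The bag starch shifted too, which points to processing, and free glucose standards don't test hydrolysis.

Poor neutralisation comes second, since the wrong pH could suppress the enzymes in hydrolysates alone. I'll check the pH and spike one with glucose. If recovery is low, I'll adjust to about pH 7 and reassay. Full recovery points back to heating. A faulty bag is unlikely, but running the old one alongside will settle that.

The hydrolysates can probably be rescued. Starting with the bag hydrolysate, I'll restore the original acid concentration and reheat tightly capped aliquots in the usual block for half, one and one and a half times the normal duration. If substitution levels off near 0.41 and yield recovers, I'll treat the plasmas likewise, correcting for dilution and matching the extra salt in the standards.

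If yield stays low, or tubes went strongly alkaline, sugar may have been destroyed and I'll need fresh plasma aliquots. Rescaling Tuesday's figures won't work, because heating probably varied between tubes. Next time the usual block is taken, I'll use a boiling water bath, confirming the time with bag starch.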